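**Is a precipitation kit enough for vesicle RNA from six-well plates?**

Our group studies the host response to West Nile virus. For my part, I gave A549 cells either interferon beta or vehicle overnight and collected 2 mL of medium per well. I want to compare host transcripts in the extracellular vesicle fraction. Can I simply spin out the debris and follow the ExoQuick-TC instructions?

**Best answer:** Yes, you can. The thing to ask is whether anything in those wells was making virus. Medium from flavivirus-infected cultures contains virions that co-precipitate with vesicles, and it calls for an hour at 56°C with RNase A, followed by a spin, before the polymer goes in.

Interferon stimulates antiviral genes without generating virus particles, so neither of your groups has that contaminant. Use the standard kit procedure on both, lyse the pellets, and run your comparison. As always with precipitation, describe the product as a mixed vesicle preparation.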